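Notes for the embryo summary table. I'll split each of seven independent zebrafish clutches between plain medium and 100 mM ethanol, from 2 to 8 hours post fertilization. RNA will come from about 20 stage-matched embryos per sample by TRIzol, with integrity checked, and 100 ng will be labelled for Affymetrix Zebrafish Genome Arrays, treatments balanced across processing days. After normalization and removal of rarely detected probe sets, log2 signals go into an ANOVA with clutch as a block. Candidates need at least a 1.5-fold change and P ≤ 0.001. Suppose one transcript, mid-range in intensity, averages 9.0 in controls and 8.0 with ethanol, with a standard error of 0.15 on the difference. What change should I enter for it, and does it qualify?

I'll follow the transcript from embryo to table. Stage matching limits differences caused simply by developmental delay, and TRIzol should lose a similar fraction of it in both groups. Loading 100 ng discards information about total RNA per embryo, so I'm measuring relative abundance in whole embryos.

Could labelling or hybridization manufacture the difference? Amplification favours some sequences and probes differ in affinity, but I'm comparing the same sequence on the same probes, so those biases largely cancel. To explain this result, they would have to differ twofold with treatment across seven clutches, which is implausible with intact RNA and balanced processing.

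Background, cross-hybridization and normalization can also compress ratios. A mid-range signal should be clear of both the floor and saturation, and any remaining compression would probably make the true decrease somewhat larger, leaving the decision unchanged.

The difference is −1.0 log2 units, giving t = 1.0/0.15 = 6.7 in magnitude on six degrees of freedom, and a two-sided P of about 0.0006. I'd enter a 2.0-fold decrease with ethanol as measured by array (ratio 0.50, 95% confidence interval about 0.39 to 0.64). It meets both criteria and qualifies.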